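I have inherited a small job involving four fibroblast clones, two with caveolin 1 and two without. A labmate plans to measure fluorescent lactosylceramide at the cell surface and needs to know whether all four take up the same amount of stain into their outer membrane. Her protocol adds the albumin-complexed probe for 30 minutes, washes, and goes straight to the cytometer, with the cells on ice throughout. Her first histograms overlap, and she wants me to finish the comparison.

I should repeat her protocol as written and compare the median signals. Seeing this probe alongside these knockouts did make me consider a longer incubation. When the question is where a glycosphingolipid goes inside the cell, a quick label can give false reassurance, because caveolae carry little traffic at any moment and missorting builds up under a sustained load. For that I would supply 5 µM probe for 3 hours at 37 °C and then chase for 1 hour.

Her cells never leave the ice, however, and she only wants surface incorporation. Endocytosis is essentially stopped, so sorting cannot contribute. Hours of warm loading would add internal fluorescence and spoil the measurement.

I will stain equal cell numbers with one probe mixture, gate on live single cells, subtract each clone's unstained median, and check that cell sizes are comparable. I expect a match. Results with these knockouts are not consistent from lab to lab, so I will verify it on three separate days. If it holds, I will tell her that surface labeling is equivalent.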